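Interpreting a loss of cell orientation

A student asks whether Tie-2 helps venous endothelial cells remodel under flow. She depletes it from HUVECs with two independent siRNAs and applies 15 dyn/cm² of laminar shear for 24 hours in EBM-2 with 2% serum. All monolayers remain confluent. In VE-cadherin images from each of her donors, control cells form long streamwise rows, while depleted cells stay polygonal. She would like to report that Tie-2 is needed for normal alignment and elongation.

The receptor being tested is Tie-2, whose depletion suppresses both responses in EBM-2 and in M199. Basal medium becomes a concern when a protein appears dispensable. VEGFR2 knockdown, for example, impairs remodeling in M199 but leaves it intact in EBM-2 with 2% serum. The student's target has no such split between these media, so she can proceed with the ordinary analysis of her existing images.

She should fit ellipses to upwards of 500 cells per channel, drawn from no fewer than five fields. Dividing the long axis by the short axis gives elongation, and the direction of the long axis gives the parallel and perpendicular fractions, which are reported separately. Each channel contributes one value per measure. She then compares each siRNA with its control, accounting for donor.

Agreement between the siRNAs argues against an off-target effect, and confluence excludes gaps as the explanation. If the measurements bear out the images, her conclusion stands for HUVECs under the stated flow conditions.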